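Nitrite is meant to offer an easy way of following benzene breakdown in nitrate-reducing cultures. Today I read that, after heavy dilution, it can build up before any benzene is touched, probably because other microbes are feeding on vitamins in the medium. Converting it to benzene consumed credits the degraders with their neighbours' work.

My other reading concerned bacteria that inject proteins into host cells. Whatever survives an external protease is scored as injected, but protein from engulfed bacteria is sheltered too. A cell line that swallows more bacteria may therefore only seem to receive more injections.

In both cases I see a readout with two possible sources, and all the credit going to one.

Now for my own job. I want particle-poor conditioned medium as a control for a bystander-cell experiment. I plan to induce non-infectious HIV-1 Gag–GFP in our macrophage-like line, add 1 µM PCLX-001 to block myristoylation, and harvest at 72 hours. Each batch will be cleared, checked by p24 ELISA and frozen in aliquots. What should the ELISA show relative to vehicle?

My check also has two sources, so it will overstate either one taken alone. The p24 reading corresponds to the nitrite or the sheltered protein. Particles are the source I care about, while free Gag is the extra, like the vitamin feeders or the engulfed bacteria. If I waited for a low reading, I could discard every good batch.

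The analogies can't tell me whether the total will actually rise. That is a particular finding from one line like mine: expect about three times the vehicle p24 even with pelleted Gag undetectable, apparently because unassembled protein gets out in soluble form.

So I'll accept batches on their pellets. After confirming viability and clearing at 3,000 g for 10 minutes, I'll spin a sample through 20% sucrose at about 120,000 g for an hour at 4°C and blot equal proportions for Gag. Spiking a treated sample with vehicle medium should restore the band. I'll record the ELISA value as "total supernatant p24".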